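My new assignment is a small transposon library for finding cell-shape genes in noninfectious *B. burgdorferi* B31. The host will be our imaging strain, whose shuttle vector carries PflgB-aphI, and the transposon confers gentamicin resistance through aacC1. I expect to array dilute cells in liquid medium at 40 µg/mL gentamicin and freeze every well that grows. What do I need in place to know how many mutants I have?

A quick count of growing wells could pass off unchanged host cells as mutants. B31 with that vector can grow at 40 µg/mL gentamicin, and it takes about 80 to stop it. My money is on the cassette as the reason. So I'll first test the host from 10 to 320 µg/mL in doubling steps, using the library's medium, density and incubation time. If it grows at 40, my first shot will be whichever dose of 80 or more stops it. I'll run a no-DNA plate and require a positive transposon PCR before counting any well.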